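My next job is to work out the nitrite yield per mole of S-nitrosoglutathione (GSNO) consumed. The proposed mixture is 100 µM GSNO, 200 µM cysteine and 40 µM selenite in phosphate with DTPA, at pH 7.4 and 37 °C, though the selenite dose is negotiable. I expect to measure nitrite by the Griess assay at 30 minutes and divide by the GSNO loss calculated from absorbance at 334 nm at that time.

The denominator needs most of my attention. With cysteine and selenite at about 10 µM or higher, absorbance falls and then rises as secondary products appear, and taking off A500 won't fix it. My late reading would make consumption too small and the yield too large.

I need a time course at 0.5–3 µM selenite. I'll record GSNO alone, add selenite and then cysteine, and save spectra every half minute for 30 minutes, with controls omitting selenite and GSNO in turn. With A = A334 − A500, the concentration consumed is 100 µM × (A_start − A_min)/A_start. I'll divide the rise in nitrite over the controls by that figure, matching the sampling times. Nitrite recovery may be only around 70%, so a shortfall won't in itself mean leftover GSNO.

This won't establish the yield at 40 µM. There, the minimum would give me only a lower bound on consumption at that moment. I want an actual yield, so I'll use 3 µM and state that dose beside the result.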